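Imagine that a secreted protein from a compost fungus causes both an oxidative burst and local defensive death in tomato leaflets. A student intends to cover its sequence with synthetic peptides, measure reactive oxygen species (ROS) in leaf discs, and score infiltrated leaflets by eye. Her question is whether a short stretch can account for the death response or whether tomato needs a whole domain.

A leaflet responds to particular residues, at a particular dose, in a particular molecular form. Replacing a protein with a peptide can change all three, so loss of death cannot automatically be assigned to the missing residues. In *Nicotiana benthamiana*, the SNP22 segment of the elicitor SGP1 gives ROS without obvious death when free, but kills when attached to His-tagged maltose-binding protein (His-MBP). That knowledge rests on visual scoring in one elicitor family, and tomato may behave differently. The student can find out by separating the variables.

First, fix the residues. Because ROS can appear without death, screen overlapping 30-mers by ROS. Active peptides should share a core that remains active after trimming. A silent region is not excluded, since short peptides can miss active segments.

Second, vary the dose, because death could conceivably require more peptide than ROS does. Infiltrate 1, 10 and 50 µM on the same leaves as full-length protein and a solvent-matched inactive peptide.

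Third, if death is still absent, vary the form. This is the comparison that a peptide series cannot supply. Fuse exactly the same residues to His-MBP and infiltrate at 1 µM. Because this introduces both a carrier and possible purification contaminants, place identically purified His-MBP beside it. Death confined to the fusion shows that the segment suffices on that carrier, without establishing that it acts alone.

Fourth, check specificity. Make alanine substitutions in both formats, looking for largely the same changes to remove ROS and death, and confirm them in the full-length protein. Record every minimum length with its format and readout.

The decision follows from these comparisons. If the free peptide kills specifically, she should stay with peptides. If neither form kills, she should verify the insert and lengthen the segment. If the fusion alone kills, she should map death with fusions and ROS with peptides.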